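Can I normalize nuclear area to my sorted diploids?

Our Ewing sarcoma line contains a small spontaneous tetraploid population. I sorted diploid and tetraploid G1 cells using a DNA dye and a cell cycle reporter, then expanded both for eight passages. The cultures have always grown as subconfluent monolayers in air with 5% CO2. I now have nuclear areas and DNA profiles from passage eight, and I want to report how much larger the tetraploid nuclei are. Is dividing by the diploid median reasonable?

Yes, your diploid fraction is the right reference.

That choice becomes risky when cells go through severe hypoxia before sorting. Cells collected as diploid can then develop enlarged nuclei over later passages in normal oxygen, so dividing by them can hide the effect, although the evidence comes from just one line. Your cultures have had normal oxygen throughout. Your diploids are already an unexposed, passage-matched control, and you need no extra group.

Divide the tetraploid median area by the diploid median and report that ratio. To show the distributions, calculate log2(area / diploid median) for each nucleus and plot both groups on the same bins. You can also give the proportion of tetraploid nuclei above the diploid 95th percentile.

For orientation, twice the nuclear volume at the same shape means about 1.6 times the projected area, or roughly 0.67 on the log2 axis. Some overlap is normal because nuclei grow through the cell cycle. Show your DNA profiles alongside to document ploidy, and use independent sorts as your replicates.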